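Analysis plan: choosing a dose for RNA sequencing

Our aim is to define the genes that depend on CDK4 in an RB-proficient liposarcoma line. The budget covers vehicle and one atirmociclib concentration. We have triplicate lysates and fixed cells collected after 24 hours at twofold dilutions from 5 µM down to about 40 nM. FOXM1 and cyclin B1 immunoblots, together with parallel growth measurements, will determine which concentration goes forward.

Simply taking the highest dose could fill the gene list with effects of other kinases. At several micromolar, atirmociclib may reach CDK1 or CDK2 and hold cells in G2/M, partly restoring both markers while growth stays blocked. We will therefore plot band intensities without imposing a plateau and measure DNA content at every dose. We will sequence the lowest concentration giving near-maximal marker suppression, reduced RB phosphorylation and G1 accumulation, provided it has little effect on RB-deficient cells. Because the off-target mechanism is unproven, these checks will set the cutoff.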